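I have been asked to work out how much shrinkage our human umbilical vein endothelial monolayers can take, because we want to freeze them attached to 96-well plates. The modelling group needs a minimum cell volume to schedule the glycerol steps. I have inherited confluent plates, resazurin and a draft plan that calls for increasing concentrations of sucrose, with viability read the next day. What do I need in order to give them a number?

Every hypertonic well in this draft contains the same solute, so I could not tell injury by shrinkage from injury peculiar to sucrose. Sucrose can hurt attached endothelium more than NaCl at equal nominal osmolality, making the cells look too fragile. Salt alone could make a sugar wash look too safe. Above all, then, I need both on each plate. The evidence is narrow and labs disagree, so I must find the size and direction of any gap myself.

I will make both series in isotonic HEPES-buffered saline with calcium and magnesium, from 500 to 4000 mOsm/kg in steps of 500. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg and NaCl contributes 1.85m to 2.0m, rising with concentration. Reaching 1500 takes about 375 g or 38 g respectively per kilogram of water. If I dilute stocks, I will weight their osmolalities by water mass, since syrup holds much less water than its volume suggests. Then I will check by osmometry.

Each well gets a baseline resazurin reading, 15 minutes of exposure, a return to isotonic buffer, 24 hours in culture and a second reading. Yield is its final-to-initial ratio divided by that of isotonic controls washed the same way.

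For each solute I will fit Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic and A, B and C are fitted. Overlapping curves would point to shrinkage. If they separate, I will recheck the solutions and look for detached cells.

My limit goes below the first appreciable fall in the worse curve. The modellers get isotonic osmolality divided by that limit, which is the minimum relative osmotically active volume. I still have to confirm it with the full glycerol procedure, and swelling and toxicity need their own experiments.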